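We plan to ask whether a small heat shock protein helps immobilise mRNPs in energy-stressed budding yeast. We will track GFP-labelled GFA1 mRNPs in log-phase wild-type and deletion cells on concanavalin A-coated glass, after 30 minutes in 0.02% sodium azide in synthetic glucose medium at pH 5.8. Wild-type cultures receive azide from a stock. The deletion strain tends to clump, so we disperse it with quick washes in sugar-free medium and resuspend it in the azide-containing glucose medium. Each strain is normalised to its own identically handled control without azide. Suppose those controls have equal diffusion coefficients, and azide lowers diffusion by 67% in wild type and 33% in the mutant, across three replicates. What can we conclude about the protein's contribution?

Azide leaves wild-type diffusion at a third of its control and mutant diffusion at two thirds, a twofold gap. However, the wild type meets azide while steadily fermenting, whereas the mutant meets it just after losing its sugar. Whether that matters depends on how fast the cells run down and recover.

A fermenting yeast cell holds a few millimolar ATP and turns it over in seconds, with little free glucose in reserve. Even quick washes take minutes, which is long enough to lower ATP and cytosolic pH, collapse polysomes and start stress signalling. Returned to plain glucose medium, the cells should largely recover well within thirty minutes. Equal control coefficients are therefore expected even if the washes were a substantial shock.

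Recovery in azide could be quite different. The dose is about 3 millimolar, with roughly seven percent present as the permeant acid at pH 5.8, so it both blocks respiration and burdens pH control. Cells already fermenting may keep much of their ATP, while washed cells must restart glycolysis, which costs ATP, without mitochondrial help. Their disturbance could persist throughout the incubation. Deeper depletion might stiffen the cytoplasm, while polysome loss might free mRNPs, so I cannot assume that the bias works against the observed difference. Normalisation cannot remove an effect of washing that appears only in azide.

Other explanations worry me less. Residual wash liquid should dilute the azide by only a few percent. The coating and label are shared, and the equal baselines argue against a general tracking problem from clumping. Three replicates could establish a gap this large, but each repeats the same pairing of genotype with handling.

My reading is that washed mutant cells slow less than unwashed wild-type cells, and that the difference cannot yet be assigned to the protein, much less described as half of the immobilisation. I am confident the comparison is confounded, though unsure how much the washes actually contribute. I would repeat it with both strains washed, timed and resuspended identically, with and without azide. A gap that survives would support a contribution from the protein.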